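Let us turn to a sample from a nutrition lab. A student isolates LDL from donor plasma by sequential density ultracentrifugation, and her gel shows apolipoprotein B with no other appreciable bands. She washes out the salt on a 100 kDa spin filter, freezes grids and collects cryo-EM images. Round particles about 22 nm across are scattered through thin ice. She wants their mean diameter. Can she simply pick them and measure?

Yes, she can. You would worry if she had put whole plasma on that filter. Even after washing, it keeps immunoglobulins, fibrinogen and some albumin, and their overlapping images obscure LDL while the larger VLDL stays discernible. But her ultracentrifugation removed those proteins beforehand, as the gel confirms, and the filter merely changed the buffer. Purified LDL can be detected in thin ice. So she should pick the particles across several grid squares, check a sample of the picks by eye, convert the diameters using her calibrated pixel size, and report the mean and spread.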